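Can cutting more from something that has stopped working make it work again? In protein truncation experiments it sometimes does. Several cuts into a region may each abolish function, while deleting the region entirely restores some. The stump possibly misfolds or hampers the rest, making a dispensable region seem essential.

Enhancers, the DNA segments that control genes, can behave likewise. Mutating one factor's sites may extinguish expression because that factor normally blocks a repressor. Mutate the repressor's sites as well and expression returns. In both cases, a further removal restores activity, pointing to interference from what had remained.

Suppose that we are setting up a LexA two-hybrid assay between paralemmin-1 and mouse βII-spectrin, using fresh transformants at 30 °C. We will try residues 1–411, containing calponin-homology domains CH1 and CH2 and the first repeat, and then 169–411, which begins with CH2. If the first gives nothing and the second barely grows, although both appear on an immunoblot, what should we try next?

This series stops shortening at the edge of a domain. Stopping there assumes that further loss can only hurt, yet an inhibitory piece will conceal the remainder's activity for as long as it stays attached. The CH1 deletion corresponds to the incomplete truncation, and something in CH2 to the repressor. Giving up now would write off a strong two-hybrid interaction as marginal.

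The remedy differs from that for a protein stump, because here the neat boundary is what preserves the obstacle. In βII-spectrin that obstacle is the first CH2 helix, which probably masks binding. Delete sixteen more residues to make 185–411, starting inside CH2 and keeping the linker and repeat. Plate it beside 169–411 on 0–200 mM 3-aminotriazole, with low steps of 1, 2, 5 and 10 mM. Expect the shorter prey to withstand roughly 100 mM. Since opening a fold can make it sticky, check specificity with bait point mutants and equivalently trimmed spectrin paralogues.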